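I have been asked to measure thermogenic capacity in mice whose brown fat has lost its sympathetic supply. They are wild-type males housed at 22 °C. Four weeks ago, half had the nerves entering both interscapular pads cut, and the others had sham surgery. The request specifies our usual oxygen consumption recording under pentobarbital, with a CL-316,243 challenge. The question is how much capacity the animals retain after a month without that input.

Sympathetic loss together with pentobarbital makes me stop for a moment. When the loss extends throughout the body, an anesthetized mouse can respond poorly to CL even though its brown fat is normal. The likely reason is that anesthesia depresses the heart and lungs, and the animal cannot compensate enough to supply the working fat with oxygen. Such mice need to be measured awake.

These cuts, however, were made at the fat pads. The nerves serving the heart, lungs, and general circulation are intact, so both groups should tolerate anesthesia alike. The adipocytes also retain the β3 receptors and Gs signaling that CL requires. I will use pentobarbital as requested and benefit from traces free of movement and handling noise.

1. I will weigh each mouse and alternate sham and denervated animals through the day.
2. I will give pentobarbital according to our approved protocol, confirm anesthetic depth, and monitor breathing throughout.
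3. I will place each animal in a calibrated chamber at 33 °C and record until oxygen consumption is steady.
4. I will inject CL at 1 mg/kg subcutaneously and follow the response to its plateau.
5. I will subtract baseline from the plateau mean, using the same averaging rule for every animal.
6. I will fit `induced oxygen consumption ~ surgery + body mass`. All the mice are male, so no sex term is needed.
7. I will collect the pads and measure their mass, UCP1, and respiratory chain proteins, along with tyrosine hydroxylase to confirm denervation.

At 22 °C, the sham mice have kept recruiting their interscapular fat through its nerves, and a short stay in a warm chamber will not undo that. If the denervated mice respond less, I can read that as a real loss of capacity, remembering that their other depots still contribute to the signal.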